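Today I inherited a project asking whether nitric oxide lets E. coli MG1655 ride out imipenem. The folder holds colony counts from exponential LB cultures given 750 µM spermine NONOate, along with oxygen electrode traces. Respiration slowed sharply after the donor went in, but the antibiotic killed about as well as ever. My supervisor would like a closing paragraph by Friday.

Imipenem killing appears to depend on proton motive force, which E. coli in rich broth can partly sustain while nitric oxide blocks its oxidases. Our oxygen traces therefore cannot tell me that the membranes lost their energy.

My priority is to repeat the same dose with cells grown and treated in minimal salts plus 0.4% glucose, alongside LB at equal density and aeration. Each medium gets untreated, donor, drug and combined flasks. I will add about 50 µM CCCP, with and without imipenem, as the positive control. Imipenem must kill well in both media, while neither donor nor CCCP should kill alone.

With survival as final over initial CFU, protection is log10(combined survival / drug survival). After 15 minutes of donor, I will read 1 µM DiSC3(5) in buffer containing amino acids or glucose to match, against untreated and depolarized references. Brighter means more depolarized.

Greater depolarization and protection in glucose would mean medium-dependent tolerance. If only CCCP protects, I will examine dose, donor decay and detoxification. The mechanism is not settled, so I will also record growth.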